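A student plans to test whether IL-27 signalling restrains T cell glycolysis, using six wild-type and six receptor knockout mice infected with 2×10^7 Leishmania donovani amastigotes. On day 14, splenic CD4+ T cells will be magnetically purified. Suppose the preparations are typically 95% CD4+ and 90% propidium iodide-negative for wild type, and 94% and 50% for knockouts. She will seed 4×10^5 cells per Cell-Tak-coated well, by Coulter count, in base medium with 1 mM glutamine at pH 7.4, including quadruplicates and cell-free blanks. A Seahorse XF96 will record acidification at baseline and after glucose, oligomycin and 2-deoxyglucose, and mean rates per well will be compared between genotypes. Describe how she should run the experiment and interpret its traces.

I'll start with how many working cells each well receives. A Coulter counter sizes particles and will count many propidium iodide-positive cells along with live ones. Seeding 4×10^5 therefore gives roughly 3.6×10^5 live wild-type cells but only 2×10^5 live knockout cells. Cells with broken membranes contribute almost no sustained glycolysis, so identical metabolism would give knockout rates about 56% of wild type. The one-point purity difference is trivial beside that. Knockout cells would need a 1.8-fold increase just to draw level, so a real restraint by IL-27 could appear absent or reversed.

Could she simply add more knockout cells? Matching live numbers would take about 7×10^5 in total. The well floor is roughly 11 square millimetres, and 4×10^5 lymphocytes already cover about that much, so the extra cells would pile up and attach poorly. I also expect that a half-dead preparation may keep dying during the hour of equilibration and the assay, making the starting viability an optimistic correction.

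I would have her remove dead cells from both genotypes by the same method, confirm similarly high viability, and seed equal live counts, around 2–3×10^5 within a checked linear range. She should spin them onto the Cell-Tak, equilibrate without CO2, and take about three readings per phase, using roughly 10 mM glucose, 1 μM oligomycin and 50 mM 2-deoxyglucose. Parallel wells can track viability, and rates should be normalized to live cells, since total protein includes dead ones.

After blank correction, the glucose-free baseline is mostly non-glycolytic acidification. The rise with glucose estimates glycolysis, the oligomycin plateau above baseline estimates capacity, and 2-deoxyglucose should reverse both. As originally planned, lower knockout traces would not show lower glycolysis per cell. Higher rates per live cell, compared across mice, would support restraint by IL-27, although only among the cells that survived isolation.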